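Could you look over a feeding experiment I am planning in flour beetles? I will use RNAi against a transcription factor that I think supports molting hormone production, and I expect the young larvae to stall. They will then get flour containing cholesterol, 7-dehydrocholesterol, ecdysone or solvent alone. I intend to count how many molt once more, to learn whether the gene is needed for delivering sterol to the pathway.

Follow them past that molt. In Drosophila with ecdysone synthesis broadly weakened by RNAi, either sterol brings most larvae to an undersized second instar, while ecdysone carries them efficiently to the third. A single molt therefore cannot locate the defect in flies, which is a reason to check in beetles.

Record each animal's size and furthest stage. Confirm that ecdysone works, then compare each sterol with it at a later stage that solvent-fed larvae fail to reach. Pursue sterol delivery if cholesterol restores normal development, and leave the defect unassigned if it buys only one molt.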